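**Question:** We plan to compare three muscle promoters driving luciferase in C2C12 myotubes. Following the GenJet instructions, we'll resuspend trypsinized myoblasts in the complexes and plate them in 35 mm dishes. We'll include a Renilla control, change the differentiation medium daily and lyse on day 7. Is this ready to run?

**Best answer:** Look at what the cells go through just before you ask them to differentiate. Physical handling is itself a stimulus, and its effects are easily read as biology. Merely sealing a recording pipette onto a cultured neuron makes some neighbours more excitable for minutes, so early recordings exaggerate their firing.

Your disturbance is detachment plus concentrated polymer, which probably stresses cells that need close contact to fuse. Many stay rounded. Promoters that depend on differentiation will therefore look weak, and dividing by Renilla won't restore the missing myotubes.

So change that step, because the suspension method impairs C2C12 differentiation and yields little expression. Transfect an attached monolayer at roughly 95% confluence. Per dish, let 2 µg total DNA and 8 µL GenJet stand in 200 µL serum-free DMEM for 15 minutes. Swap the culture medium for a separate 200 µL of serum-free DMEM and add the mixture dropwise. Give it 20 minutes at 37°C, add 2 mL growth medium, and move to differentiation medium about 3.5 hours later.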